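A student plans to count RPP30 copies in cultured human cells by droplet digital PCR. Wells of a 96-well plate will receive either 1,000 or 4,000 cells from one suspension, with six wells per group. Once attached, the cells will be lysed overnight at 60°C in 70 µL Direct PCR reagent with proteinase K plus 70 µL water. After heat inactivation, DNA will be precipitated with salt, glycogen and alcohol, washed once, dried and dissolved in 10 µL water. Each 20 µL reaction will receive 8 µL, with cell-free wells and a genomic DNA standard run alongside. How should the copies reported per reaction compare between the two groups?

I'll start with what should reach the reaction. Assuming two RPP30 copies per cell, the wells hold about 2,000 and 8,000 copies, and loading 8 of the 10 µL delivers 1,600 and 6,400 at full recovery. With droplets of roughly a nanolitre, that is about 0.08 and 0.3 copies per droplet, comfortably measurable and far from saturation.

My first concern is that lysis detergent, protease or salt could destabilize droplets or inhibit amplification, especially with the sample making up 40% of the reaction. That would matter with raw lysate, but here the protease is inactivated, most detergent leaves with the supernatant, the wash removes most salt, and drying removes the alcohol. It would take substantial leftover liquid to spoil the reaction, and a few thousand cells contribute very little debris. Poor droplet counts or reduced positive amplitude relative to the standard would also reveal it.

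I also wonder whether the smaller sample would precipitate less efficiently, inflating the ratio. There are only about 6 and 26 ng of DNA, but glycogen provides a similar carrier pellet in both, so I expect similar fractional recovery with some scatter between wells. Any growth before lysis should likewise scale both groups together.

So I expect the 4,000-cell wells to report about four times as many copies as the 1,000-cell wells, nominally 6,400 versus 1,600 per reaction, or 320 versus 80 per µL. Handling losses will lower both figures and replicated or extra chromosomes will raise them, while cell-free wells should read essentially zero.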